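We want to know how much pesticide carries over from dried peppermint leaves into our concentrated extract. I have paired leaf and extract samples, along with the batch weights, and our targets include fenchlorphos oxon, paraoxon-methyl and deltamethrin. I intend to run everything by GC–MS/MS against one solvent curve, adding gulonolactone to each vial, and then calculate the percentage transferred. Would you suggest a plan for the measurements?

Establish the response separately in leaf and concentrate before calculating transfer. Herbal matrix with gulonolactone can roughly halve the signals of your two oxons, although one would normally expect a boost. If that happened only in the concentrate, complete carryover would look like 50% removal. Whether peppermint behaves this way needs testing.

1. For each material, make equivalent solvent standards (A), spikes into cleaned extract (B) and spikes before extraction (C), covering your expected range.
2. Measure triplicates with and without gulonolactone. It may drive the oxon suppression in matrix while improving deltamethrin, so equal dosing guarantees nothing.
3. Subtract unspiked responses. Use B/A − 1 for the matrix effect and C/B for preparation recovery, and accept conditions only where C/A is 70–120% and RSD is 20% or less.
4. Where B/A is low, omit the protectant for that analyte, match the calibrants to each material or use standard addition. Where C/B is low, revise the preparation. Confirm either fix with new spikes.

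Then use the validated concentrations to calculate percentage transfer as 100 × (extract concentration × extract mass)/(leaf concentration × leaf mass).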